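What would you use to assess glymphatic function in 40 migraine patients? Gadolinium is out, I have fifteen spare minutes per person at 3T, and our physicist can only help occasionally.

I'd use DTI-ALPS alongside perivascular space volume, since both come from standard sequences and need little physics support. Neither measures clearance directly, and ALPS is strongly influenced by white matter structure, so describe them as indirect markers.

1. Spend about six minutes on diffusion, with 2 mm isotropic voxels, 30 to 64 directions at b = 1000, several b0s and a reversed phase-encoding b0. Align to the AC-PC line and use template ROIs with tensor reorientation. Left-right crossing fibres can inflate ALPS without showing on colour FA, so also report it with ROIs moved off voxels where the middle-to-smallest eigenvalue ratio exceeds about 1.8. This cutoff is empirical and may remove real signal, so check on pilot scans that it flags known crossings and spares coherent tracts.
2. Use another six for a 3D T2 at 0.8 to 1 mm, for automated perivascular space segmentation or blinded visual rating.
3. Keep the remainder for repeats, or a fast T1 if you don't already have one.

If CSF dynamics interest you more, replace the T2 with resting fMRI for BOLD-CSF coupling, using a TR of about one second or less and the bottom slice at the base of the fourth ventricle. Multi-echo ASL suits questions about blood-brain water exchange, but needs more support than you have.

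Scan at a consistent time of day, ideally 72 hours clear of an attack, and record aura, medication and sleep. Phone afterwards to identify anyone who was about to have an attack. Include matched controls on the same scanner, because published values transfer poorly, and use your physicist's time to check two pilot scans.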